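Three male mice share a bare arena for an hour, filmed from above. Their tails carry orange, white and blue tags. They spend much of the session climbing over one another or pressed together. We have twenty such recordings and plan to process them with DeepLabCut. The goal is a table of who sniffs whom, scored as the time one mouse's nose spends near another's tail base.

A sniff registers only when two points are present and assigned to the right mice. If each is recovered with probability p, and failures are roughly independent, about p² of sniffing frames survive. Recovering half the points would leave a quarter.

Multi-animal DeepLabCut must detect points, assemble bodies and link them over time. Contact disrupts these steps, so p falls just when sniffing happens, and extra labeling barely helps. But the tags already show identity in each image, so a network can learn "orange mouse's nose" directly and skip assembly and linking.

Therefore, create a single-animal project (`multianimal=False`) with a body part for every mouse and landmark: `orange_nose`, `white_tailbase`, and so on. Label all three mice, including many contacts, and add about 200 frames per round until held-out accuracy plateaus.

Estimate p as correctly placed and identified points divided by all hand-labeled points in held-out contacts. Evidence for the gain is limited, so check both modes. Because every point is now always predicted, screen for jumps and impossible body lengths before tallying sniffs.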